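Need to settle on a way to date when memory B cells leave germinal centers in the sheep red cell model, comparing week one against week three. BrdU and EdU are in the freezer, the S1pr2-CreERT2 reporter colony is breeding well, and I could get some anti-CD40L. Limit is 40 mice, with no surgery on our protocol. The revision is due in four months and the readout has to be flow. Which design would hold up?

I'd combine S1pr2 fate mapping with timed EdU labeling in separate cohorts. The reporter plus a class-switched gate enriches for germinal center (GC) origin, and EdU dates the last divisions, a good proxy for exit because memory cells become quiescent. Tamoxifen alone can't date exit, since labeled GC cells keep exporting descendants for weeks.

1. Use four mice to pilot labeling and confirm that GCs persist into week three. Copper click chemistry can quench fluorescent proteins, so use a compatible kit such as Click-iT Plus.
2. Immunize with about 2 × 10^8 sheep red cells intraperitoneally, using one lot per experiment. Give 2 to 5 mg tamoxifen on days 4 and 6, continuing twice weekly until each cohort's EdU window ends.
3. Inject 1 mg EdU every 12 hours on days 5 to 7 or 19 to 21. Use eight mice per window, split across two independent runs.
4. Harvest each cohort five days after its last injection, so the chase is equal. Count reporter-positive, EdU-positive CD19+ CD38+ GL7-negative cells per spleen, excluding CD138+ cells. Acquire several million events. Make IgM-negative IgD-negative cells the primary readout, because in either week the reporter can also label activated cells that become mostly unswitched memory outside GCs.
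5. Add eight late-window mice given 250 µg anti-CD40L on days 13, 15 and 17, with control IgG for the main late cohort. Losing EdU-positive memory is consistent with output from ongoing GCs, although blockade also stops T cell help outside them.
6. Use six mice for harvests just after labeling, three per window, to check that GC uptake is comparable. The extent of labeling outside GCs is uncertain in this model, so also check these for reporter-positive CD38+ GL7+ IgD+ activated cells. Give four unimmunized mice tamoxifen and EdU, because background GCs also label and you lack a simple antigen probe. The last two are immunized oil-only, no-EdU controls.

That totals 40 mice and fits in about three months with overlapping runs. Describe the result as the time of last division of switched, predominantly GC-derived memory. Report unswitched cells separately as potentially mixed in origin, since resolving them needs a division reporter cross that won't fit your deadline.

If EdU staining spoils the reporter, use BrdU on the same schedule. Dual labeling is worthwhile only if reviewers demand a within-mouse comparison, since unequal chases confound output with survival.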